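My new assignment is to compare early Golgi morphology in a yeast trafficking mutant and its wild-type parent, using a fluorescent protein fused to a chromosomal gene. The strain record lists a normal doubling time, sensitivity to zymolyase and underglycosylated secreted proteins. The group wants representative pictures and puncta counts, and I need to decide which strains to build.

I would normally reach for Anp1 or Mnn9, but those defects point at mannosylation, the very job these proteins do. A tag that the parent tolerates might be too much for this mutant, whatever its doubling time. And if recycling is impaired, the enzymes could leave the Golgi, so I would score unlabelled cisternae as absent with any size of tag.

So I will exclude that pathway, including the GDP-mannose transporter Vrg4, and ask which other Golgi proteins have already been tagged in this mutant. For ecm9Δ, I would start with Yol107w-3×EGFP. That precedent rests on one deletion, so my candidate needs testing.

I will transform both strains alongside a SEC7 tagging control. Failure confined to my candidate in the mutant means switching markers, although calling it lethal would require tetrads from a tagged heterozygous diploid.

Next I will check overlap with Anp1 in the parent, then compare with Sec7 and measure total and punctate fluorescence in both strains. Only then will I count, and restoring the gene should reverse any difference.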